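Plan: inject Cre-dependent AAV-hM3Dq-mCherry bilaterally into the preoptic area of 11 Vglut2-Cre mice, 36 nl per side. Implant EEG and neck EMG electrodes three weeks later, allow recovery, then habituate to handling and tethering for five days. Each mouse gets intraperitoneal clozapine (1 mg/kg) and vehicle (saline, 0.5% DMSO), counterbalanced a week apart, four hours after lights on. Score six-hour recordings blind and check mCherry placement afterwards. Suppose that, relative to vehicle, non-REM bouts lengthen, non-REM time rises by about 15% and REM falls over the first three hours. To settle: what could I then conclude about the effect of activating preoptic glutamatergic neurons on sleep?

Your two sessions differ in two ways: clozapine activates hM3Dq, and it also acts on the mouse's own receptors. Because every animal expresses hM3Dq, the vehicle comparison cannot separate these effects.

That would matter little at a dose with negligible effects of its own, but 1 mg/kg is roughly ten to a hundred times the clozapine dose usually needed to engage this receptor. It is a familiar dose for clozapine-N-oxide, of which only a small fraction becomes clozapine. Clozapine itself enters the brain readily and acts at histamine H1, serotonin 5-HT2, muscarinic and α1-adrenergic receptors, all of which regulate sleep. Sedation, longer non-REM bouts and reduced REM are what those actions could be expected to produce, and they could plausibly account for the whole 15% increase. Counterbalancing and checking mCherry placement do not address this.

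Nor does the location make sleep promotion a safe assumption. The preoptic area contains glutamatergic populations that promote wakefulness as well as ones linked to sleep and body cooling. A sedating ligand could therefore conceal an arousing effect, leaving even the direction uncertain. Activation might also lower body temperature enough to suppress REM and alter the EEG, which would complicate the interpretation of any receptor-dependent effect.

You could conclude only that clozapine at this dose changes sleep in these mice, and its direct pharmacology would be the likeliest explanation for much of the pattern. To learn what the neurons do, add Vglut2-Cre mice given a Cre-dependent mCherry-only virus and the identical schedule, then test whether the drug-minus-vehicle difference varies between the virus groups. Use a much lower clozapine dose, roughly 0.01 to 0.1 mg/kg, or low-dose deschloroclozapine, checking that it leaves control sleep essentially unchanged. Confirm activation with Fos and record body temperature. Only the effect beyond that seen in the controls can be attributed to activating these neurons.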